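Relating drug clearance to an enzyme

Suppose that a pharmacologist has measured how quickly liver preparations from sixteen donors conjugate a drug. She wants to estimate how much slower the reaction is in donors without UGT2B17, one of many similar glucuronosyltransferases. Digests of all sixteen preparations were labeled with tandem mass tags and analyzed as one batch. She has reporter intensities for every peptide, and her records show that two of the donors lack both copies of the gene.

The usual approach groups donors by whether two unique peptides were detected, but this can put every donor in the positive group. In a mixed batch, negative channels can show most of an absent protein's detected peptides, probably through co-isolation and reporter interference. Even nearly complete coverage therefore proves little, and misclassified donors distort the clearance comparison.

Establish the groups first. Keep only peptides exclusive to UGT2B17. For each peptide, divide every donor's intensity by the mean of the two known negatives. Consistent elevation across peptides supports presence, whereas ratios near one suggest absence. The gap may be only twofold to threefold, so leave borderline donors unresolved. Check loading against an abundant relative expected in everyone, and confirm the assignments by genomic sequencing or a specific antibody. Only then compare clearance. If intensities form a continuum, relate clearance to abundance instead.

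Separately run samples can also show stray unique peptides. There, however, coverage of the distinguishable sequence is informative alongside abundance, and patchy coverage with trace signal indicates probable absence.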